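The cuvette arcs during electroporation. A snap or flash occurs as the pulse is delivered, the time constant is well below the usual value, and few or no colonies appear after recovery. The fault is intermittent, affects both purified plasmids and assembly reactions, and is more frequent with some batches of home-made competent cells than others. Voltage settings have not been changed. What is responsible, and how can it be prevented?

The likeliest cause is residual salt or medium in the competent cells, given that arcing varies by batch and occurs even with purified plasmid. A conductive sample shortens the time constant and allows a discharge that kills the cells.

To confirm this, pulse an aliquot of suspect cells without DNA in a new cuvette, alongside a good batch and the same volume of 10% glycerol. For E. coli in a 1 mm cuvette at 1.8 kV, 25 µF and 200 ohms, expect about 4.5 to 5 ms. Arcing or a value below about 4 ms with cells alone implicates the batch. If the glycerol also fails, check the solution and cuvettes, including their gap width.

For the next preparation, grow cells in low-salt medium to an OD600 of about 0.5 and wash three or four times in ice-cold 10% glycerol made with ultrapure water, using the full culture volume for the first two washes. Remove all the supernatant each time, even at the cost of some cells, and resuspend gently because lysis releases ions. Test one aliquot before freezing, while you can still add another wash.

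Salt in the DNA can push a marginal batch over the edge. If cells arc only with DNA, use at most 1 µl per 50 µl of cells, and dilute assembly reactions three- to fivefold or column purify them into water.

Occasional arcs with good cells usually come from bubbles, condensation or reused cuvettes. Use a new, chilled cuvette, tap the sample to the bottom and dry the outside just before pulsing.

You can often rescue a salty aliquot with two washes in 1 ml of cold 10% glycerol. Failing that, use commercial or chemically competent cells while you remake the batch.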